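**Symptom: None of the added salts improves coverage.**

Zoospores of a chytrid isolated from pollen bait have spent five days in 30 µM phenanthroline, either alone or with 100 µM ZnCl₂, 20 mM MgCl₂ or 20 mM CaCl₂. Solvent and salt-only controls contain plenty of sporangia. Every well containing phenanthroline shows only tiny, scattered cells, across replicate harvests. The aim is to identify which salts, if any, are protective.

**Possible cause:** Continued inhibition may be concealing survivors. Coverage stays low whether cells are dead or merely arrested, so a protective salt can look useless.

**Action:** Record current coverage, then exchange the contents of all wells, controls included, for medium without chelator or extra salts (1 mL for a 24-well plate). Pellet unattached spores gently, put them back, and verify retention under the microscope. Incubate for about four more days and repeat the imaging unchanged, excluding precipitate.

For each salt and date, calculate protection = area fraction with salt and chelator − area fraction with chelator alone. Assess these contrasts, corrected for multiplicity, in a beta mixed model with salt × chelator × date and random effects for wells within harvests.

**Interpretation:**
- If salt-treated wells pull ahead after the exchange, that salt kept spores capable of recovery.
- If all groups rebound equally, inhibition was reversible. Increase the chelator.
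- If none rebounds, reduce the dose or shorten the exposure.

**Limits:** Support for this delayed effect is sparse, so confirm it with fresh harvests. Rescue does not demonstrate a metalloprotease target, as metals may simply sequester the chelator.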